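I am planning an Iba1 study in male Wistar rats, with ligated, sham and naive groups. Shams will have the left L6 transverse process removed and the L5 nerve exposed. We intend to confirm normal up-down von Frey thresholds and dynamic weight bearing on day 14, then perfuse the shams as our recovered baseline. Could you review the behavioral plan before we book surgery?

A withdrawal threshold tells you where responding begins, but not how strongly a rat reacts above that point. Day-14 shams can pass both your checks and still be hyperalgesic in the left paw.

Test both hind paws in every group before surgery and on day 14. Apply ascending filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Score 0 for nothing, 1 for slight contraction, 2 for withdrawal, 3 for moving the body away and 4 for licking or biting.

Average each filament's scores. Calculate the area under max(mean score − 1.2, 0) against force, from the force where that paw reached 1.2 preoperatively to the strongest filament. Subtract the preoperative area from the day-14 area. Set negative changes to zero, but inspect the signed values too.

Call shams recovered only if the confidence interval for their excess over naives excludes a meaningful amount, judged from naive retest variability. Otherwise, label them surgical controls. Perfuse naives either way. The evidence is thin and labs disagree, so let your own comparison decide.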